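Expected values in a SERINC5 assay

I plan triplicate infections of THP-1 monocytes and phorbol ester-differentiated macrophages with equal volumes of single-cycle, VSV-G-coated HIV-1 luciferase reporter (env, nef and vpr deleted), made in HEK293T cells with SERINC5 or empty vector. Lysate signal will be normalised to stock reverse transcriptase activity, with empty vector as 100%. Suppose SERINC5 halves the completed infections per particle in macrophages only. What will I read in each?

I start with what produces the light, which is luciferase made after the reporter has entered, reverse transcribed and, for the most part, integrated. With only one cycle, signal should track completed infections, provided the infection and the luminometer are not saturated.

Could something else supply it? Luciferase carried over from the producer cells could add a floor, particularly in poorly permissive macrophages. If that were a fifth of the control signal, a true 50% would read as 60%. With washed cells and a working infection, I expect much less, and a well containing a reverse transcriptase inhibitor would measure it.

I also wonder about the missing Vpr, which can affect expression in macrophages. But both stocks lack it, so it changes absolute brightness and cancels in the ratio, as do differences in expression between the two cell states. If SERINC5 did nothing, I would read about 100% in both. Dividing by reverse transcriptase activity corrects for unequal particle numbers in the equal volumes.

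So I expect about 50% in macrophages and about 100% in monocytes, each relative to its own empty-vector control, even though the raw counts may differ greatly between cell types.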